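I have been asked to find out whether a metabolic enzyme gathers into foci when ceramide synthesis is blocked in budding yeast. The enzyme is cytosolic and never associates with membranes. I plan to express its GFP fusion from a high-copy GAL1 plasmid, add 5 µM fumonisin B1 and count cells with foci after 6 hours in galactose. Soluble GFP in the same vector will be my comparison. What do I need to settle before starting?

A hasty result could credit the enzyme with something that any protein in the same location would do, so I should check that my control lives where my protein lives.

That matters for proteins bound to the plasma membrane. In yeast overexpressing GFP with just a short membrane anchor, fumonisin B1 produces inclusions in most cells, much as it does with α-synuclein. Soluble GFP stays diffuse, which makes a shared response look specific. For a protein like that, I would add anchored GFP and withhold any claim of specificity if it responded similarly.

My enzyme never goes to a membrane, though, and the effect on GFP depends on the anchor. Soluble GFP already matches the enzyme's location and covers the effects of expressing the tag.

I will express the two constructs at similar levels, image each with and without drug, and compare the fractions of cells with foci. If the drug brings out foci only with the fusion, I will attribute them to the enzyme portion. I am going ahead with soluble GFP.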